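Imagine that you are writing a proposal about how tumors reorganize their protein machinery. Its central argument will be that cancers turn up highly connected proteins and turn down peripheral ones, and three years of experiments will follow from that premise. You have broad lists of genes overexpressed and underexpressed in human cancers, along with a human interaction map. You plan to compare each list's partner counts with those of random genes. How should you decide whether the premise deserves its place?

Notice that each list will come with its own mixture of biological jobs. Some jobs occupy distinctive network positions whether or not cancer is involved. In human interaction networks, that accounts for part of the difference between disease genes and random genes. Match on function and most gaps narrow. Many persist, but a gap can even change sign. Your proposal needs the part that remains.

So let's build the controls, separately for each list. First, remove self-interactions and any protein whose degree exceeds 500. Second, collect Gene Ontology biological process annotations, discarding electronic and interaction-derived evidence, coded IEA and IPI. Keep the terms that annotate at least 500 genes and whose children each annotate fewer than 500. Work only with annotated genes.

Third, draw as many non-disease genes as your list contains. Fourth, and this is the step that matters most, improve that draw. For every term, subtract the cancer count from the control count, square the result, and add up the squares. Propose replacing one random member with a gene from the non-disease pool, and accept if the total drops. Stop at zero or after 100,000 steps. Why swap? Each gene carries several annotations, and swapping reproduces both term frequencies and terms per gene much better than random drawing does.

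Fifth, make 1,000 matched sets and 1,000 random sets. Look at the fit and the overlap, because matched sets are somewhat less varied. Sixth, at the 25th, 50th and 75th percentiles of degree, ask how often the controls are at least as extreme as your list. Those fractions are your empirical p-values. Report what shrinks, reverses or persists.

Expect overexpressed genes to stay high in degree and underexpressed genes to stay low, although a surviving gap could still reflect extra study of individual genes. Put both comparisons in the proposal, and build its premise on the gaps measured against matched controls.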